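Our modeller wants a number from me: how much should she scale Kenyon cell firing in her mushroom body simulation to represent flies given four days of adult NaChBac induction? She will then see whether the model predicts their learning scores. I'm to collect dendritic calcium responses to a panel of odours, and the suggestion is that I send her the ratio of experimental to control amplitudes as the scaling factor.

First I must count spikes on day four: in vivo whole-cell recordings from somata, equal current steps in NaChBac cells and equally induced channel-free controls, fast spikes tallied and plateaus ignored. The dendritic ratio would hand her a value near one, because on this schedule Kenyon cell dendrites and axons respond normally to odours even though the supposedly excitatory channel has largely stopped spiking and impaired learning. Somatic imaging is my fallback for detecting a deficit, but it could never justify assuming unchanged firing. She gets the spike-versus-current curves to fit her model to.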